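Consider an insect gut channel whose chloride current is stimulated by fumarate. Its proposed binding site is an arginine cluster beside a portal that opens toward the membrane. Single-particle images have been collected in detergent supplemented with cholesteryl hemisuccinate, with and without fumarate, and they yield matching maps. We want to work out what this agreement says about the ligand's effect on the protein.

A map averages over particles, so it changes only when their states or populations change. For a simple site shared by ligand L and competitor C,

ligand occupancy = (L/K_L) / (1 + L/K_L + C/K_C),

where each K is a dissociation constant in matching units.

Cholesteryl hemisuccinate (CHS) can act as C, with its sterol in the portal and its succinate on the arginines. What counts is its abundance within the micelle, which can be high despite a low nominal concentration. When C/K_C greatly exceeds 1 + L/K_L, both samples are mostly CHS-bound, and possibly lipid-plugged. The maps then agree whatever fumarate normally does.

Since K_C is unknown, no chosen excess of L is safe. Therefore set C to zero by excluding CHS from solubilization onward, and repeat both fumarate conditions with everything else fixed. Averaging can still conceal rare states, so classify every dataset alike on pore and portal contents, without symmetry.

Support for this model comes from just one malate channel. If the CHS-free classes are unchanged, investigate bilayers and voltage.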